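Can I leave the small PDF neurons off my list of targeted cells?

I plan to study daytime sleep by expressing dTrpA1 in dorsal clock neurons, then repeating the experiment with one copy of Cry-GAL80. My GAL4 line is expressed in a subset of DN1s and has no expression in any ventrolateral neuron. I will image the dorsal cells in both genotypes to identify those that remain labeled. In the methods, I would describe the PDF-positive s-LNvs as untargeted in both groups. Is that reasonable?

Yes, describe them as untargeted. Your driver makes no GAL4 in those neurons, so there is nothing there for Cry-GAL80 to repress.

The concern about these cells comes from work with DvPdf-GAL4, which is expressed in them. One copy of Cry-GAL80 silences that driver in the fifth s-LNv and the CRY-positive LNd, yet reporter expression carries on in the PDF-positive s-LNvs, which are normally classed as CRY-positive. People using that pairing must keep those neurons on their target list until imaging shows otherwise, and would try adding Pdf-GAL80 to remove them.

In your flies, the exclusion comes from the driver's own pattern. It holds however much or little GAL80 the s-LNvs make, and adding Pdf-GAL80 would cost you extra crosses without removing any cells.

Your planned imaging will tell you which DN1s remain labeled, which is the information you need to interpret the sleep comparison. Run the experiment with the genotypes you have, and keep the sentence in your methods.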